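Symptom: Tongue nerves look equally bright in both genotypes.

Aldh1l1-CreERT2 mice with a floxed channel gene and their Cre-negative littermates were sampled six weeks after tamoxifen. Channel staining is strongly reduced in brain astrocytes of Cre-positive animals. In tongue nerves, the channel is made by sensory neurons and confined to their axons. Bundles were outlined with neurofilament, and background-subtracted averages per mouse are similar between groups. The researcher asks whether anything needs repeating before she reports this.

Assessment: Nothing here calls for a repeat. This driver can reach tongue Schwann cells, so lower nerve staining is expected when those cells make a substantial share of the floxed protein and have had time to turn it over. Here the nerve signal comes from sensory axons. Deleting the gene in the surrounding glia would remove none of that supply, and similar intensity is the expected outcome.

The loss in astrocytes already shows that induction worked. There is no reason to increase tamoxifen, extend the waiting period or change the antibody.

Action: Finish the ordinary comparison. Keep the neurofilament outlines, apply the same imaging and analysis settings to both groups, and use the mouse as the experimental unit. Report the difference between genotypes with its confidence interval, alongside the brain result.

Wording: State that channel staining was reduced in astrocytes, with no detectable change in tongue axons. Keep the claim about the channel, since an axonal stain does not measure recombination in glia.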